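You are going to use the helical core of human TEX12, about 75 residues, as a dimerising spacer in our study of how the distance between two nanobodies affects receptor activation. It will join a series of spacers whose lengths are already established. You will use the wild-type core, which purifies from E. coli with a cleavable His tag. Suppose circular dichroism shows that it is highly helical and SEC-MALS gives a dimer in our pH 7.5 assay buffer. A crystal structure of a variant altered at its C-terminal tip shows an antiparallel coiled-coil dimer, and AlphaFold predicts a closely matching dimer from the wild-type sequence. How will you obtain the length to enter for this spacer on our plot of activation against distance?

The tempting number is the end-to-end length of the crystal structure. A continuous helix of 75 residues spans about 11 nm, and an antiparallel dimer would place the nanobodies at opposite ends. But that treats the crystallised variant as a faithful copy of the wild type in solution, and its alteration lies at a tip that could help determine how the helices pack.

A terminal change is often harmless in a long coiled coil. In a chain this short, a few hydrophobic tip residues could stabilise helices folded back into a compact bundle, and altering them could release an extended rod. I cannot establish that from these facts, but it could roughly halve the length and move this point past others on your plot.

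Would the existing measurements have revealed it? A rod and a folded bundle can both be highly helical, so circular dichroism would not. MALS gives the same mass for either, and this protein is too small for it to give a radius. AlphaFold seems more reassuring, but it is often insensitive to a few substitutions and may have learned from the variant structure, so its agreement is not independent evidence.

Other concerns are smaller. The tag can be removed, the dimer mass in your assay buffer argues against larger assemblies, and slight fraying would change the length only modestly. What remains unmeasured is the shape.

I would obtain the length by SEC-SAXS on the cleaved wild-type core in your assay buffer, taking the maximum dimension from the pair distance distribution. My one check would be to fit the scattering against the crystal dimer. A good fit would justify entering that model's distance between attachment sites. Otherwise, I would enter the measured dimension, marked as an upper limit on their separation. I am confident this will distinguish a rod from a compact bundle, and expect the overall length to be good to about a nanometre.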